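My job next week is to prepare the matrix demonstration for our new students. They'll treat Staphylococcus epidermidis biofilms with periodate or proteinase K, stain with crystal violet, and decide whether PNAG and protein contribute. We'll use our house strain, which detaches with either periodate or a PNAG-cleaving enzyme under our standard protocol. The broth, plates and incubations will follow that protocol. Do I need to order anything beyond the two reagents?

The thing to consider is whether periodate could overlook PNAG. It does with certain clinical isolates grown in tryptic soy broth, whose biofilms survive it yet come away with dispersin B. If such a biofilm also needs protein, it gets mistaken for protein-only. Some labs see this and others don't, which is why I'd try both reagents on an unfamiliar strain.

Our house strain already meets that test. It comes off with periodate and with the enzyme, and the students will use the very same conditions. Periodate doesn't miss its PNAG dependence, so the usual pair is enough.

I'll set out washed replicate biofilms for 10 mM sodium metaperiodate, for 100 µg/ml proteinase K, and for each buffer alone. After two hours at 37°C, the students will rinse and stain, confirming that the buffer wells are well above the blanks. They can read a periodate loss beyond replicate variation as this strain's PNAG dependence, and a protease loss as a protein contribution. I'll order just the two reagents.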